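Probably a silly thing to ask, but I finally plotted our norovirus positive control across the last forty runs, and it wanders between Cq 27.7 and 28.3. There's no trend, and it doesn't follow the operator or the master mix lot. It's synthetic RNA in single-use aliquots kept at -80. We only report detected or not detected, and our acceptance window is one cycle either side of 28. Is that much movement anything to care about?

No, that's a well-behaved control. A spread of 0.3 cycles either side of 28 is about 20% in apparent template, which is ordinary variation from pipetting, reverse transcription and threshold placement. It uses less than a third of your acceptance window, and forty runs without a trend suggest the aliquots are keeping well.

Carry on as you are and keep adding to the plot, since it will reveal a sustained shift before a run fails. When this batch gets low, run the new one alongside it a few times so you can recognise any change in starting concentration.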